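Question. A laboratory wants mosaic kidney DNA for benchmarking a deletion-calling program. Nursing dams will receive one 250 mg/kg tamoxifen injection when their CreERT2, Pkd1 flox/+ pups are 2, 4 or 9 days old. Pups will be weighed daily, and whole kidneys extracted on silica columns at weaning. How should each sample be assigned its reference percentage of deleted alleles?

Model answer. One treatment is being applied at three stages of development. Delivery and responsiveness can both change as an animal matures, so a known input need not give a calculable effect, even after allowing for size.

Here the input is the dam's injection and the effect is Pkd1 deletion. Limited evidence puts measured deletion near 30% for day 2, 8% for days 3 to 5, and 1 to 2% for days 8 to 10. The cause is unknown. Values scaled from pup weight could therefore be tenfold too high, and a sound program would be blamed for missing deletions.

Each sample needs measurement at Pkd1 itself, by an assay designed for 1% or less at day 9. Droplet PCR comparing copies inside and outside the floxed region is too noisy there, and at any age may count excised DNA circles as intact alleles. I would confirm all three ages with a calibrated assay for the recombined junction, alongside uninduced controls. At 1%, 100 ng holds about 170 deleted copies, and I would merge wells until at least 100 positives were counted.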